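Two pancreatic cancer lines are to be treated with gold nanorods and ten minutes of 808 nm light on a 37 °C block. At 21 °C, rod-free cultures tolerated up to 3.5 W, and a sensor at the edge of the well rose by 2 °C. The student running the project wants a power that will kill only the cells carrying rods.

A quick estimate of 39 °C would approve 3.5 W, which is likely to injure rod-free cells. The edge sensor may miss hotter conditions under the beam.

Suppose instead that local warming is proportional to power and that harm starts near 42 °C. The available margin shrinks from 21 degrees to 5, so the limit becomes 3.5 × 5/21, or about 0.8 W. That is roughly a fourfold cut. The mechanism is unconfirmed, so the estimate needs testing from well below it.

Illuminate both lines without rods at 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W in the final warm setup. A day later, take the ratio of blank-corrected metabolic signals in lit and equally warmed unlit wells, backed by counts and death staining. Stay under the first decline in either line, keeping 90% viability through three repeats.

Then load an independently established harmless rod dose, wash, and verify against untreated and single-treatment wells that only rods plus light kill. Write down the irradiance and block temperature.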